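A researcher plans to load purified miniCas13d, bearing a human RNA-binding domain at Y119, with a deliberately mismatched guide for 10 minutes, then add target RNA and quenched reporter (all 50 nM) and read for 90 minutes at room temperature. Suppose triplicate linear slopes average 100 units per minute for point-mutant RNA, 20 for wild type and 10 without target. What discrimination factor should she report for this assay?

I picture the enzyme spending its first ten minutes binding guide, then meeting target and reporter together. On the mutant RNA, it pairs well enough to switch on its nuclease and cut reporter repeatedly. On wild type, the additional mismatch makes activation less likely. I wonder whether the added RNA-binding domain could hold wild-type RNA in place long enough to blur that distinction. It could, but any such effect is already in the measured slopes. It would matter for predicting the unmodified enzyme's behaviour, whereas she is reporting on this fusion with this guide.

Next I follow it through ninety minutes at room temperature. If it lost activity or began running out of the 50 nM reporter, the trace would flatten, with depletion affecting the fast mutant reaction first and compressing the ratio. Slow guide loading would instead produce a lag. Effects large enough to change the answer substantially should bend the traces, so linear slopes suggest that she is measuring a reasonably steady state.

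Finally, some signal appears even when the enzyme never meets a target. Whether those 10 units per minute come from basal activity, trace RNase or reporter breakdown, the same ingredients are in every well, so I would treat them as shared background. That is only a tenth of the mutant signal but half of the wild-type signal, so it needs subtracting. The target-dependent rates are then 90 and 10 units per minute.

I would report a background-corrected discrimination factor of about 9, calculated as (100 − 10)/(20 − 10), at 50 nM target under these conditions. She should give the formula and all three slopes, so that nobody confuses it with the uncorrected signal ratio of 5.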